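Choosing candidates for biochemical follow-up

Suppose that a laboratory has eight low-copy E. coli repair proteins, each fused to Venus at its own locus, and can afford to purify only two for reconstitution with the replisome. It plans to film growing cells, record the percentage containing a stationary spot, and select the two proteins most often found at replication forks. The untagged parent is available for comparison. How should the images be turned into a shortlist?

Ranking raw percentages can select the wrong proteins, and subtracting the untagged parent barely helps. That strain measures autofluorescence, which yields foci in under 1% of cells. Unfused Venus driven by the recG or rep promoter yields apparently immobile foci in about 30% of growing E. coli. Position is little help, since the midcell and quarter-cell windows span about 80% of the nucleoid.

No standard correction can be borrowed. Laboratories obtain different results, and some fusions, such as Venus-RecO, score well below 30%. Each candidate needs its own measured baseline.

1. Delete the candidate's coding sequence from its fusion, leaving Venus under the same transcription and translation signals. This control matters most.
2. Verify that each pair has similar brightness, because a mismatch can conceal or imitate binding.
3. Prepare non-replicating fusion cells by washing stationary-phase cultures and keeping them in salts.
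4. Image all samples and the parent identically, for example with 40 ms exposures every 200 ms.
5. Score at least three experiments blind. Call a focus stable if it stays within one pixel in three of four frames, and tally transient foci separately.
6. Calibrate with replisome subunits of known stoichiometry. With these timings at 30°C, DnaX and HolD, at three and four copies, are detectable while single-copy HolA is not, but your instrument needs its own limit.
7. For each experiment, calculate F − V and F − N. Here F, V and N are the percentages with stable foci in growing fusion cells, Venus-only cells and non-replicating fusion cells.

A candidate qualifies only when both differences are positive and larger than replicate variation. Record those that fail to exceed Venus alone as undetected at the calibrated limit, since sparse or fleeting binding can escape imaging. Choose the proteins for purification from the qualifiers, ranked by F − V.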